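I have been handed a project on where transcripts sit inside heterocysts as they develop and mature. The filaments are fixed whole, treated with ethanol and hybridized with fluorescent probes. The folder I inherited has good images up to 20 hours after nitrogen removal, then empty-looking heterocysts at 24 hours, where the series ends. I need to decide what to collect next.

The last sample falls just when the envelope is newly complete. That probably shuts probes out, but the blindness can pass, so mature cells may still be within reach. I will sample onward to 48 hours, with intermediate points because the timing is poorly established. I will identify mature cells by thick envelopes and low pigment, so that I do not dismiss late positives as fresh proheterocysts, and count what fraction label in case only a subset does. A ribosomal RNA probe and an independent transcript assay must come before any claim that expression paused.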